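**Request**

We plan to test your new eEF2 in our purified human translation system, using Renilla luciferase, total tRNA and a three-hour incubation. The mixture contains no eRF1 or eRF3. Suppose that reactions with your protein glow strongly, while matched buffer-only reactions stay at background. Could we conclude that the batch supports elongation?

**Reply**

Carryover of eEF2 on your ribosomes would be excluded by the dark controls.

Light without release factors does suggest a second route to the measured outcome. Similarly, gently permeabilised, non-replicating HIV particles make DNA without their usual capsid stabiliser, possibly because leftover membrane supports the core. In your system, luciferase activity can stay nearly intact, apparently through stop codon readthrough. Labs disagree, so any claim about termination would need a gel check for longer, RNase-resistant products.

A bypass misleads only if it replaces the step being tested, however. Whether a ribosome stops or reads on, it must first translate the entire luciferase sequence, which requires eEF2.

So yes, you could. Run the paired reactions as planned, compare their luminescence, and report that the batch supports elongation.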